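This entry is for running endogenous reverse transcription in melittin-permeabilized HIV-1 particles when the readout should reflect capsid stability, such as dependence on inositol hexakisphosphate (IP6). Choosing the melittin dose by DNA yield alone can make the assay understate the IP6 requirement. Below about 2.5 µg/mL melittin, late DNA products can form even with no IP6 added. At 10 µg/mL, with purified, envelope-protein-deficient particles at 50 nM capsid protein, reverse transcription is efficient and omitting IP6 impairs it.

The reason for the low-dose behavior is uncertain. One possibility is that membrane left around the core protects it. Another is that lightly permeabilized particles admit nucleotides while retaining their packaged IP6.

To check your dose, run reactions at 1, 2.5 and 10 µg/mL melittin, each with and without 40 µM IP6, and measure late products by qPCR. Include a control without melittin, and one without dNTPs to reveal plasmid carryover. Look for a dose at which omitting IP6 clearly lowers late DNA while the supplemented yield stays strong.

If dependence is weak at a low dose, the first thing to try is 10 µg/mL melittin. One way to run the reaction is to combine that dose with particles at 50 nM capsid protein, 50 mM Tris (pH 7.5 at 37°C), 100 mM NaCl, 1.65 mM MgCl2, 40 µM IP6 and 1 mg/mL bovine serum albumin. Include 1.124 mM ATP, 323 µM GTP, 173 µM UTP and 25 µM CTP, along with 5.2 µM dATP, 4.6 µM dGTP, 6 µM dCTP and 8 µM dTTP. Incubate for 16 hours at 37°C. Melittin above about 25 µg/mL can inhibit a subsequent cGAS DNA-sensing assay, so stay below that if one follows.

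These doses apply to purified, nuclease- and protease-treated particles at about 50 nM capsid protein. With another particle concentration, strain, purification method, melittin lot or permeabilizing agent, include a reaction without IP6 as a cheap precaution, and titrate before committing to a large experiment. Also titrate before attributing IP6-independent synthesis to an unusually stable capsid.

Choosing by yield is reasonable when DNA is all you need, and a lower dose that already gives clear IP6 dependence can be kept. Otherwise, start at 10 µg/mL melittin and run paired reactions with and without IP6 before interpreting the result as capsid stability.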